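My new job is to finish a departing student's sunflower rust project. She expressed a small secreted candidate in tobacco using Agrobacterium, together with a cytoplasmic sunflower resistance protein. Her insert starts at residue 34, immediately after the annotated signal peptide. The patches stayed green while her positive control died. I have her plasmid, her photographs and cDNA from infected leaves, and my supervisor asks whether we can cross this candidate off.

I cannot reject it on one insert. She removed 33 residues, beyond the roughly 30 at which I start doubting a prediction. A cut just a few residues too deep can leave an unstable or unrecognisable protein. Restoring the whole signal peptide might rescue it, but that prevents recognition of some effectors, so I want intermediate forms too.

I will amplify the complete coding sequence from the cDNA and compare two cleavage predictors. Alongside full length, I will test deletions of 21, 27 and 33 residues, plus any alternative predicted cut. Those three need a new start codon before nucleotides 64, 82 and 100, and they end at the native stop. Each goes into her vector and is infiltrated with and without the resistance gene, next to her control pair.

If any form repeatedly kills tissue only with that gene, the candidate stays, although I will not have located natural cleavage. There is little evidence on how often such rescues happen. Should everything stay green, I will try resistant and susceptible sunflower.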